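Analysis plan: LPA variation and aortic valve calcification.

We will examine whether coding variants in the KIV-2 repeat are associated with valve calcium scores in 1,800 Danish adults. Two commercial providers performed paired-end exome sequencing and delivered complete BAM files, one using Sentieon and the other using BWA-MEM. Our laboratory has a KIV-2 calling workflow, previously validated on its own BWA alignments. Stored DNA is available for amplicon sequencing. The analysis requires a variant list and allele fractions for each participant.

KIV-2 reads closely resemble reads from neighboring kringles, so the first genome alignment determines which ones get extracted. Realignment to one unit neither retrieves missing reads nor removes intruders. Even a supposedly equivalent aligner may cost roughly twenty points of F1, although evidence is thin and does not separate software from settings or reference.

We will therefore group each entire BAM by read name, convert it to paired FASTQ, and remap to the whole genome with our validated aligner, version, options, and reference. A provider's files will be exempt only if headers confirm an identical pipeline or a subset processed both ways gives matching calls.

Extraction will use strict boundaries and retain multimappers. We will omit the KIV-2B first-exon region unless a participant's count of reads with T at KIV-3 exon 1 position 86 exceeds the mean plus two standard deviations of comparably sequenced noncarriers.

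After realigning to one unit, we will call down to about 1%. We will check a subset against amplicons by provider and subtype, using F1 = 2TP/(2TP + FP + FN).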